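Three days at 37°C in a carbomer-lecithin adjuvant can leave a vaccine protein unrecognisable to antibodies, even though it lasts well in saline and melts only at a far higher temperature. Nobody knows why. More generally, robustness in one setting does not guarantee survival through a long stay in another.

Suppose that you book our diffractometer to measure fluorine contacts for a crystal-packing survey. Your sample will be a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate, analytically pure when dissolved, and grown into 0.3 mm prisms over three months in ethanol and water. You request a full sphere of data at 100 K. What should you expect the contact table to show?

We would first ask about the months separating your purity check from our measurement. Even slow decay can replace much of a substance when given that long. Your wet solvent corresponds to the adjuvant, and the CF₃ group's reputation for inertness to the protein's reassuring melting temperature. The protein at least announces its loss by a fading signal. A transformed small molecule may diffract beautifully, yielding a table of contacts to fluorines that aren't there.

You may get real fluorine contacts, but be prepared for carboxyl hydrogen bonds. Aryl CF₃ can hydrolyse to COOH during slow growth from aqueous ethanol. With just one such salt known to do so, we cannot give odds.

Please submit the mother liquor, spare crystals and starting solid. We will compare them by high-resolution negative electrospray, where conversion lowers the mass by 23.998 Da. Before modelling disorder or listing contacts, we will also omit the terminal atoms and look for a planar, two-armed group, with possible O···O contacts of 2.5–2.7 Å.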